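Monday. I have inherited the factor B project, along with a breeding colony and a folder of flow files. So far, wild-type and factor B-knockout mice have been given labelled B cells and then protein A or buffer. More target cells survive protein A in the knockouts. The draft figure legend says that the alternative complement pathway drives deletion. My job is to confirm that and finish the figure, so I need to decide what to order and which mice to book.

I should give both genotypes the same IgG and see whether the difference survives before keeping that legend. Protein A has to form complexes with host IgG, and mice that have always lacked factor B may make different antibodies. Poorer complexes could account for everything in that folder. A total IgG ELISA won't settle it, since equal amounts of different subclasses can support anything from full deletion to none detectable.

1. I will book eight groups, crossing genotype, protein A or buffer, and added IgG or none. If breeding falls short, the four supplemented groups come first.
2. I will pre-bleed for total IgG and subclasses.
3. Every supplemented mouse, including buffer controls, gets 1 mg of polyclonal human IgG intraperitoneally, 24 hours before transfer. I must order enough of one batch. Our freezer monoclonals are out, because they could cause fatal reactions at challenge.
4. I will transfer labelled cells from one donor pool, with distinguishable target and non-target B cells, and challenge four hours later.
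5. I will harvest at 72 hours and confirm serum IgG. Counting sooner could confuse slower deletion with less deletion.
6. Within each genotype and IgG condition, I will calculate 1 − (treated target recovery / mean buffer recovery). I need a confidence interval on the genotype gap and a check that IgG alone removes no cells.

If the gap persists, a direct role looks more credible. If it closes, the legend becomes "factor B is not required under these conditions". Rescue alone wouldn't prove that the knockouts' antibodies are abnormal, so those pre-bleeds matter.

Either way, I will cross-check downstream in C3 knockouts, and in wild-types acutely depleted with cobra venom factor, which avoids developmental differences. The evidence behind this approach is limited, and extra IgG might cover up a small contribution. If we care about partial effects, I will repeat with a submaximal protein A dose.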